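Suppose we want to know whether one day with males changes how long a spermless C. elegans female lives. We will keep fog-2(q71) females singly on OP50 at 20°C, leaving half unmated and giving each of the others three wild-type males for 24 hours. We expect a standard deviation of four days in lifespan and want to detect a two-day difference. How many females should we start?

Begin with what the comparison uses, which is deaths from old age. With n such deaths per group and standard deviation s, the difference between means has standard error s√(2/n), assuming equal spread. For 80% power at two-sided 5% significance, the true difference d must be about 2.8 standard errors. Rearranging gives n ≈ 16 × (s/d)², or 64 deaths here.

Next, consider how a female comes to supply one of those deaths. If unmated, she must escape vulval rupture, which takes over half of such animals. If mated, she rarely ruptures, but has about an even chance of dying from eggs hatching inside her. Either way, her probability r of dying of old age is only about 0.40–0.45.

Starting N females therefore yields about Nr usable deaths, so N = n/r. The usual hermaphrodite value of 0.9 would suggest 72 animals, which here would supply only about 30 deaths. Using 0.40–0.45 gives 143–160 per group, and a cautious 0.33 gives 194.

That value of r is a starting assumption, because results differ between labs. Unless we have our own rates, we first follow about 30 unmated and 30 briefly mated females side by side until death. We then update r for each group, leaving a margin because small samples are rough.

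Mating must also succeed, so we divide the mated group's number again by the fraction of matings that work.

Finally, the two groups are filtered by different events, even when their totals match. We define exclusions beforehand, with rupture meaning intestine extruding through the vulva, and tabulate every loss by day, cause and group. Raising N cannot undo this selection. We therefore report lifespan as applying to females that escape both events, and repeat the comparison counting both as deaths.

We budget for 160 unmated and 160 successfully mated females, and let the pilot set the final numbers.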